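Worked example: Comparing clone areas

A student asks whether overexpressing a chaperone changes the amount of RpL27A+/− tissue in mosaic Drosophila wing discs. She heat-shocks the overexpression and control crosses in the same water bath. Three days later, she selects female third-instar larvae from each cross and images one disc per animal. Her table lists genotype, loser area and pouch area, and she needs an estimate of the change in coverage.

Comparisons of this kind can mislead when samples contain both sexes, because Minute clones fill less of the male pouch and a shift in sex ratio moves the mean. Here every animal is female and all share one heat shock, so the ordinary analysis is sound. Divide loser area by pouch area for each disc, plot the values by genotype, and compare the groups with a two-sample test such as the Mann–Whitney test. Report the difference with a confidence interval as the effect of overexpression on coverage in females.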